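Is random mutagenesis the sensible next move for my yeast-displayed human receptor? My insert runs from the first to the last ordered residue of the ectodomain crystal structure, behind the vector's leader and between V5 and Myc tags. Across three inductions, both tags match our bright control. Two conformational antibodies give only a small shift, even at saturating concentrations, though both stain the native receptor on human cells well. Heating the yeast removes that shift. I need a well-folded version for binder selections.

Your insert stops at the ordered ends of the structure, so it contains only the folded region. Boundaries deserve suspicion when a construct carries a native signal peptide or hydrophobic membrane-proximal residues outside the fold, which can lower both tags and nearly abolish conformational binding. You have neither, and both tags are bright. Further trimming would cut into the domain.

So yes, go ahead. Good full-length display with weak, heat-sensitive antibody binding suggests that only a small fraction of the displayed receptor is properly folded.

Mutagenize this insert at about three nucleotide changes per gene. Stain the library with one conformational antibody and anti-Myc, and sort for high antibody binding relative to display. Repeat until the population is enriched, then sequence and test individual clones.

Check each hit with the antibody you left out of sorting, since a mutation might merely improve one epitope. Obtain a denaturation curve by heating cells for ten minutes at about 45 to 75 °C, cooling and staining. Finally, check the soluble protein for aggregation by size-exclusion chromatography.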